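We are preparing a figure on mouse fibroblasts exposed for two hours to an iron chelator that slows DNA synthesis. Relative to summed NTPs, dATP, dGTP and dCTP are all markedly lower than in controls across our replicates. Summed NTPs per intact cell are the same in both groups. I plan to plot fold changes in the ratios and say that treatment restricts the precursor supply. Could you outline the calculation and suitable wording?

Your planned analysis is appropriate. Ratios can falsely suggest depletion when treatment raises the NTP content of cells and enlarges the denominator. Your NTP total per intact cell is unchanged, so the lower ratios reflect lower dNTP amounts per cell.

For each replicate, divide each dNTP by the sum of ATP, GTP, CTP and UTP. Divide that value by the corresponding control value. Plot all four dNTPs with individual replicates visible and a reference line at 1, and put the absolute amounts in an accompanying table. Include your usual viability and cell cycle information with the figure.

You can write, "Treatment depleted three of the four dNTPs, consistent with restricted precursor supply." Marked decreases in several pools support that reading even if dTTP does not follow. It also fits the biology, since mammalian ribonucleotide reductase needs iron, although pool measurements alone do not prove the target.

Responses of individual nucleotides vary between reports, so check the pattern again before extending the statement to another cell line. For these fibroblasts, go ahead with the figure.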